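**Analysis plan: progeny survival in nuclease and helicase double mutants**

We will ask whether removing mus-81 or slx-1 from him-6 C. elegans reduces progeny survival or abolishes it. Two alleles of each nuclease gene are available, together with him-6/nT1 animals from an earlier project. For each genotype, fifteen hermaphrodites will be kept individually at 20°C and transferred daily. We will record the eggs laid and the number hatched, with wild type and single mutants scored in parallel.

The usual approach would keep the sicker mutation, him-6, over nT1 and treat its homozygous offspring as free of balancer effects, but this can overstate lethality. For these genotypes, nT1 parentage is expected to yield no viable progeny and hT2 parentage about 15–20%. Adding mothers from one stock cannot detect that discrepancy.

**Stocks.** Our primary estimates will come from mus-81/hT2; him-6 and slx-1/hT2; him-6, with hT2 marked by GFP. Mutations will first be outcrossed at least four times. Stocks will be frozen as soon as they are verified, because him-6 causes genome instability.

**Eligible animals.** We will score only non-green L4 hermaphrodites taken from green mothers. Subsequent generations will be excluded because their viability varies.

**Calculation.** Viability will be the number hatched divided by the number laid. We will compare each double mutant with the product of its single-mutant viabilities. Planning values of 0.84 and 0.43 give about 36%, against which 15–20% would represent a synthetic reduction.

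**Verification.** We will separately attempt several generations of growth without a balancer and genotype the survivors. A sustained double homozygous line will count as direct evidence against complete lethality. We will repeat the assay with each second allele to make background suppression less plausible.

**Zero counts.** If no eggs hatch, we will rederive the genotype with a different balancer, preferably covering the other locus, or by genotyping offspring of unbalanced heterozygotes. Pending that result, we will state only that homozygotes from the named stock gave no hatched eggs and that its balancer may contribute. Discordant routes will be reported separately, and we will favor the one supported by propagation and the second allele.

**Limits.** The balancer difference is unexplained, has had little direct testing and may partly reflect genetic background. We will not assume that hT2 is neutral or extend our conclusions about nT1 to other genotypes.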